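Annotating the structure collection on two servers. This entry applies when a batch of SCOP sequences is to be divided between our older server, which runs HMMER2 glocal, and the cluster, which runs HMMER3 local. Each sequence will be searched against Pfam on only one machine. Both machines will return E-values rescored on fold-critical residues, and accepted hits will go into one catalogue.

1. Give each program its own cutoff. In rescored SCOP searches of Pfam, HMMER3 needs one roughly 100 to 1,000 times stricter to pass the same share of reported wrong hits. A single value would make the standard depend on where a sequence was sent.
2. Fix an allowance of wrong hits per query. HMMER2 reports about triple the wrong hits, so equal shares would leave its part of the catalogue with more errors per sequence.
3. Send the same few hundred sequences of known superfamily to both machines and rescore. Use production settings so that the cutoffs carry over.
4. List all models belonging to each superfamily and flag other hits as wrong. An incomplete list turns correct hits into apparent errors.
5. Read the strongest flagged alignments and clear real relatives, which would otherwise force needless strictness.
6. Across candidate cutoffs, log the share of wrong hits passing, wrong hits per query and right hits lost, to show what tightening costs.
7. Install on each machine the most lenient cutoff within the allowance, and release the batch.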